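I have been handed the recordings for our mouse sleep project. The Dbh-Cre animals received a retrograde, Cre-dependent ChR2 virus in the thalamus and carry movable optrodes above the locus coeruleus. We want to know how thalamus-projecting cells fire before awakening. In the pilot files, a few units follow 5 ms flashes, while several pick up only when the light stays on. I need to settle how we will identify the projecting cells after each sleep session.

I should assign tags from the rate increase during long pulses and keep latency purely descriptive.

My reason is that timing rules guard against synaptic excitation, whereas activating noradrenergic cells appears to inhibit their untransduced neighbours. Delay mostly reflects a small photocurrent, which I expect after retrograde labelling. Approximately, latency = −τ ln(1 − ΔV/(IR)). Taking a time constant of 36 ms, a resistance of 220 MΩ and 10 mV to threshold, I get 6 ms at 300 pA but 50 ms at 60 pA. Insisting on flash locking could cost me a third to a half of the excited cells, and so could parking them as ambiguous.

I will pilot these settings and then freeze them:

1. I will search with light to catch silent cells and record two minutes of baseline, looking for broad spikes. In anaesthetised pilots, I will also check for a burst and pause after contralateral hindpaw pinch.
2. I will give fifteen 1 s blue pulses at about 20 mW, 20 s apart, waiting longer if firing has not recovered.
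3. I will tag units whose counts consistently exceed those in the preceding second (paired permutation test, p < 0.01) and whose evoked and spontaneous waveforms match.
4. I will mark unaffected or suppressed units untagged when nearby responses prove illumination, remembering that they might still project to thalamus. Only poor isolation, inconsistency or doubtful light delivery will count as ambiguous.
5. I will report latency, jitter and spike probability from twenty pulses each of 5, 20, 100 and 200 ms, 4 s apart.

Light could wake the mice or warm the tissue, so I want unresponsive units alongside tagged ones, plus opsin-free controls. I also need staining to show opsin only in dopamine β-hydroxylase-positive cells.

The loss figure is rough, the case against indirect excitation comes from young rat slices, and labs disagree. I will check that it transfers to our mice by collision-testing some slow units from the thalamus.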